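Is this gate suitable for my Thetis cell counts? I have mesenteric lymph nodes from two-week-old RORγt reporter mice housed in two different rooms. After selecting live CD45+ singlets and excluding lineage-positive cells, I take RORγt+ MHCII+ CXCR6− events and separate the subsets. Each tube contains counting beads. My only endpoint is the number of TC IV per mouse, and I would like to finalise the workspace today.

Yes, keep your gate. Requiring RORγt causes an undercount when the target is total TC I, whose expression is so low that nearly half lack reporter signal at this age and site. Those are counted as lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells irrespective of the reporter. Your endpoint is TC IV, which express more RORγt and are appropriately captured by the conventional gate. Apply the same boundaries to both rooms, multiply TC IV events by beads added over beads acquired, and divide by the fraction of the sample you stained.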